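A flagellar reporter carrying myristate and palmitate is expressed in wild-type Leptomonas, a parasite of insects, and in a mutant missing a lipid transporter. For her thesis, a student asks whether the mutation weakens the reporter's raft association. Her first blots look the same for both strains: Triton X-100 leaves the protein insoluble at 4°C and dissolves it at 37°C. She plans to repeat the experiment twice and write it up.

**Question 1. Will those repeats settle the matter?**

No. Both conditions push the readout to a limit. Cold detergent spares even weakly associated protein, whereas warm detergent removes even strongly associated protein. Replication cannot recover a difference that neither condition registers. She needs an intermediate temperature that a normal association withstands and an impaired one does not.

**Question 2. How should she run the comparison?**

She first tries several temperatures on wild type and picks the one at which solubilization is just beginning. The suggested start, 20°C, rests on limited evidence, so this pilot matters. Temperature and duration then stay fixed.

For each strain, she prepares reporter cells and cytosolic GFP cells for the cold, intermediate and warm extractions, giving 24 lanes altogether. Washed mid-log cells go into 150 µL of 1% Triton X-100 in PBS at 10⁷/mL for 10 minutes. The buffer must already be at temperature, and a controlled block keeps the intermediate samples from drifting.

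A 5-minute spin at 1,000 × g yields the insoluble material, which she resuspends in 150 µL of the same buffer. The saved supernatant is spun for 10 minutes at 17,000 × g, at the extraction temperature, to yield the soluble material. She mixes each fraction with 50 µL of 4× sample buffer, heats it for 5 minutes at 95°C, and loads 35 µL for a western blot.

From at least three biological replicates, she calculates (pellet − background)/(soluble − background) and compares the strains' intermediate-temperature values by Welch's t-test.

**Question 3. What would extra release from the mutant at only that temperature mean?**

It would indicate association that is reduced but not lost, provided the controls pass. Wild-type reporter must pellet cold and dissolve warm, since lasting insolubility suggests aggregates or cytoskeletal attachment. GFP must always be soluble, or lysis and carryover are suspect. Altered lipids, different anchoring proteins and reduced acylation would all remain possible causes. She should verify membrane targeting microscopically and avoid equating detergent resistance with rafts in live cells.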